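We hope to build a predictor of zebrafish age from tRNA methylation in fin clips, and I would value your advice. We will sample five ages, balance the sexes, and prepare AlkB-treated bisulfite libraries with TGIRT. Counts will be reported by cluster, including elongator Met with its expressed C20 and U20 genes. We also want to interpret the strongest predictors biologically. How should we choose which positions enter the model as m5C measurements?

Start with what each input is made of. Some of yours will combine molecules that differ at the very position measured. If one variety is prone to being read as a positive, the combined value follows its abundance and its error rate. A model will happily learn either, and good prediction won't tell you which quantity it has learned.

In elongator Met, U20 probably carries acp3U. AlkB does not remove it, and TGIRT frequently turns it into a C in the read. Should U20 expression rise with age, you could announce an age-dependent gain of methylation at a site that has none.

Screen positions before training, on the understanding that U-encoding members can manufacture C retention. Tabulate the encoded bases of all expressed members and mark each position with both C and T. At every age, prepare untreated and AlkB-only libraries from the same RNA as the bisulfite ones. Use differences away from the marked position to estimate member shares and the rate at which U reads as C.

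Admit a marked site only if independently assigned C-encoding reads retain C, or if retention clearly exceeds the U share multiplied by that rate. Merely rescaling by the C share would strengthen the false predictor. If position 20 fails, omit it and describe it as likely misincorporation at a modified uridine.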